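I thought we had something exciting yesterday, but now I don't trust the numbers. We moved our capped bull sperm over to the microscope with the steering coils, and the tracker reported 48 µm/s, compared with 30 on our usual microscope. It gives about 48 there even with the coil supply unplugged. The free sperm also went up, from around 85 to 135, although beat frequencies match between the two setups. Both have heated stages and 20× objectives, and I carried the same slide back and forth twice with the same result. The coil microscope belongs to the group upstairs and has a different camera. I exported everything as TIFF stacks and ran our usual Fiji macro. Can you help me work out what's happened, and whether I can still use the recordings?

Your macro is almost certainly applying your usual pixel size to the upstairs camera. Capped and free sperm both rose by 1.6 times, which points to scale, and a different sensor, adapter or binning changes that even at 20×. Matching beat frequencies make a timing error unlikely, provided they came from these stacks using the same frame interval as the tracker.

Image a stage micrometer on both microscopes with yesterday's settings. I'd expect the upstairs µm per pixel to be about 0.63 times yours. If the scales match, check the original timestamps.

The recordings are usable. Rerun them with the measured calibration, checking for hard-coded values and pixel-based thresholds in the macro. Expect about 30 µm/s, so unfortunately there is no sign of a real speed-up.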